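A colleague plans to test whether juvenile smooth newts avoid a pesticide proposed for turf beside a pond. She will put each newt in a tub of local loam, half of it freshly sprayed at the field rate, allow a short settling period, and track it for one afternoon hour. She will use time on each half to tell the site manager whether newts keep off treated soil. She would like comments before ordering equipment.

The usual approach is to track closely for an hour and read an even split as indifference, but that result describes only the hour observed. On freshly sprayed sand, juvenile common toads spend roughly half of the first hour on products where their full-day occupancy is typically a quarter or less. Fifteen minutes of acclimatization doesn't remove the discrepancy. It isn't established whether newts, or animals on natural soil, behave likewise, so she should check her own system as follows.

1. Run tubs of untreated loam to look for side bias, and mark a boundary strip to leave out of scoring.

2. Record a 24-hour pilot with a product she expects the newts to avoid. Use infrared in darkness, and start so that the recording opens with her proposed afternoon hour.

3. Calculate 100 × treated time / (treated time + clean time) twice for each newt, once for that hour and once for the whole day.

4. Compare the paired values. Similar avoidance in both supports the short window for that product and setup. Any other outcome means keeping the full day. Simply moving the hour to the night isn't known to be enough.

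5. In full-day tests, save work by scoring one position every 15 or 60 minutes. In toads this leaves the group mean within about a percentage point of continuous tracking, although borderline effects can lose significance.

6. Compare the newts' occupancies with 50% by a Wilcoxon signed-rank test, controlling the false discovery rate if several products are tested. Follow up a nonsignificant trend, trying more animals first.

A null result from her current plan would let her tell the manager only that no avoidance was detected during one afternoon hour. She should order infrared equipment and plan on 24-hour tests unless the pilot supports less for the turf product.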